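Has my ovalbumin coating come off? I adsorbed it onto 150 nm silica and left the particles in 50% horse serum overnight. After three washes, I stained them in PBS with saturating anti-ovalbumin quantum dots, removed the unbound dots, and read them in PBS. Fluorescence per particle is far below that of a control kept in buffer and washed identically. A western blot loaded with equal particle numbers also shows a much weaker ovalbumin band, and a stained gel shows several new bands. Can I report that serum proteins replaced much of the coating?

Yes, protein exchange is the straightforward reading, and your data support it.

Weak staining can mislead when the antibody has to bind while the particles are still in concentrated serum. An intact coating may then give only about a twentieth to a fifth of its buffer signal, probably because loosely associated proteins cover it. That effect is reversible, so the signal returns when particles are washed and labelled in buffer.

You washed three times before adding the probe, and you stained and read in PBS. There was no surrounding serum to hinder binding or disturb the optics. Your blot independently shows less ovalbumin, the new bands show other proteins arriving, and the identically handled control accounts for losses caused by washing.

Go ahead and quantify as usual. Keep the bands within the blot's linear range, divide the serum-treated intensity by the control intensity, and report that retained fraction across independent preparations. Use the blot for the amount lost, because fluorescence also depends on whether the remaining protein is reachable.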